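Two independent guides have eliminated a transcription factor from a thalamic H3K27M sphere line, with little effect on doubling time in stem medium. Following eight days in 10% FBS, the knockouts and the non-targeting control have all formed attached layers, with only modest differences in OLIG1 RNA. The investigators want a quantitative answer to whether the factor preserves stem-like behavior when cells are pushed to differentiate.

Calling the effect modest at day eight would mistake the behavior of most cells for that of the few that can withstand serum.

A bulk measurement equals pS + (1 − p)A, where p is the share of stem-like cells, S is their signal, and A is the signal from the attached majority. Attached controls can silence the factor, bringing A close to the knockout value. When p is tiny, the genotypes therefore look alike even if knockouts have no resistant cells.

The remedy is to let that minority emerge and examine it separately. Following two to three weeks of increased death, it can form floating spheres, making weeks four to five the time to count.

1. Because prior exposure leaves resistance for roughly ten weeks, begin with serum-naive cultures.
2. Because p is small, load each uncoated T25 with one million dissociated cells. Supply DMEM/F-12 containing 10% FBS, leaving out B27 and growth factors. Parallel stem-medium flasks reveal general growth defects.
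3. Because floating cells carry the signal, return them when feeding and do not passage. Replacing half the medium twice weekly is a reasonable, unoptimized schedule.
4. Image every week, and count on a day established with pilot controls. With mean count m across ten random fields of area a in cm², each flask holds 25m/a spheres. Complete three independent experiments.
5. Sample RNA at baseline, day 3 and week 10. To distinguish S from A, split the final harvest into spheres and adherent cells, measuring the factor's protein, OLIG1 and FN1 in each.
6. Reseed both fractions into serum and stem medium at weeks eight to ten, following survival and sphere formation for another month.
7. Seek at least partial rescue with a guide-resistant construct. Assay 10 to 20 cultures expanded from one to three cells, where near-universal control regrowth supports plasticity.

Only a few lines underpin this approach. Should controls produce no spheres over a few months, their absence in knockouts says nothing about the factor.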